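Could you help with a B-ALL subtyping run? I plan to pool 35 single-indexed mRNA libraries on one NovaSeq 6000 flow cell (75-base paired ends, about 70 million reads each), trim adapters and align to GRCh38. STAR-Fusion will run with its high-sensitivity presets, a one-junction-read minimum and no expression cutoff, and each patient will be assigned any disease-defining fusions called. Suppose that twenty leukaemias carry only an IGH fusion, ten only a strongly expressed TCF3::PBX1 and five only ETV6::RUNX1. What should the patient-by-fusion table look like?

With a one-read threshold, the table depends on whether every read is assigned to the right patient. The NovaSeq 6000 uses patterned flow cells and exclusion amplification, in which residual free adapters or primers can give a molecule another library's index. This typically affects roughly 0.1–2% of reads, and with single indexing the switched read looks entirely valid.

As a rough estimate, if each TCF3::PBX1 leukaemia yields 500 junction reads, the pool contains 5,000. Hopping at 0.2–1% scatters 10–50 of them across 35 libraries, or about 0.3–1.4 each. That would give around a quarter to three quarters of the 25 negative patients at least one read. These are authentic junction sequences, so alignment filters will accept them, and you have removed the expression cutoff that would normally reject them. ETV6::RUNX1 can spread too, probably less often because there are fewer donors.

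Relaxed filters also admit alignment artefacts and random library chimeras, but these will rarely recreate an exact disease-defining junction, and they won't displace well-supported true calls. The more relevant limitation is that IGH rearrangements often relocate an enhancer without producing a readily mapped chimeric transcript, so some will be missed at any threshold.

I would therefore expect an untidy table. The ten TCF3::PBX1 and five ETV6::RUNX1 cases should be called, along with many but probably not all IGH cases. On top of that, several to perhaps most of the other patients will show false TCF3::PBX1 calls of one to a few reads, with occasional false ETV6::RUNX1 calls, so patients will receive double or wrong subtypes. Use unique dual indexes and remove free adapters before pooling. If the libraries already exist, keep the permissive threshold for IGH candidates only, flag calls that match a much stronger junction elsewhere in the pool, and confirm weak calls by RT-PCR on the original RNA or by FISH.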